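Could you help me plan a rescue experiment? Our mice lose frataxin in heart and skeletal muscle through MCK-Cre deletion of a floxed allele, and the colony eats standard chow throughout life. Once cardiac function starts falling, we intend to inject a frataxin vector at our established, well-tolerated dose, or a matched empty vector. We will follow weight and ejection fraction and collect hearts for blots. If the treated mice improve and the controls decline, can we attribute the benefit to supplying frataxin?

Yes, the ordinary comparison with empty vector answers your question.

Attribution becomes difficult when frataxin is silenced with doxycycline and recovery is produced by taking the drug away. Those mice can gain weight and motor ability while brain, heart and muscle are still badly depleted. Findings vary among labs, so people using that system need to check their own tissues and restore the protein with the drug still present.

Your deletion is driven by a muscle promoter, and your animals eat standard chow for life. There is no inducing drug to remove, so the only planned difference between your groups is whether the vector supplies frataxin. Run it as you intended.

1. Record baseline weight and echocardiograms in mutants and healthy littermates, so that you know the size of the deficit before treatment.
2. Randomize the mutants to frataxin vector or empty vector, balancing sex, litter and starting ejection fraction. Set group sizes from your usual measurement variability.
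3. Inject both groups at the same age, by the same route and at your established dose.
4. Weigh weekly and repeat echocardiography on your normal schedule, with consistent anesthesia and an operator who does not know the assignments. Apply your standard humane endpoints.
5. Collect hearts at the planned endpoint and run the frataxin blots you already have in mind.
6. Compare final ejection fraction between the two mutant groups, adjusting for baseline, and give the difference with its confidence interval. Use the healthy littermates to show how much of the deficit was corrected.

If the treated mice improve while the empty-vector mice decline, report that frataxin gene replacement improves cardiac function in this model.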